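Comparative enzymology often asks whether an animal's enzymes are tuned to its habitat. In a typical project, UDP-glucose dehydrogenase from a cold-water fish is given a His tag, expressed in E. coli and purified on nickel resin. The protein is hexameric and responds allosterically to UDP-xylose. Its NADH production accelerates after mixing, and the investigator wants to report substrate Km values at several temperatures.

First, test for bound nucleotide by boiling concentrated, imidazole-free protein for one minute, centrifuging and scanning the supernatant near 262 nm. The human enzyme retains bacterial UDP-4-keto-xylose despite dialysis and gel filtration, which produces a lag and inflated Km values. Evidence for other allosteric homologs is preliminary. If nucleotide appears, confirm that the fish protein tolerates pH 9.2. Then wash it on the column with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until A260 settles, checking fractions for lost protein. Elute, dialyze and verify that nucleotide and lag are gone.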